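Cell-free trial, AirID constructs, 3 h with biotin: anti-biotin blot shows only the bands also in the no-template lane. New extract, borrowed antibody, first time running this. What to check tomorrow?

First check whether the extract made any AirID, since failed expression is my best bet for a blank fusion lane. Unfused AirID can look blank even when active, because it labels itself little if at all. The shared bands are probably endogenous biotinylated proteins, which suggests detection works, although a borrowed antibody could be binding nonspecifically.

Blot the leftover reactions for your tag, comparing total and supernatant after a hard spin. Free AirID runs at roughly 35 to 40 kDa. Run a duplicate with streptavidin-HRP and a known biotinylated protein, such as a biotinylated ladder. Block in BSA, because milk contains biotin. Meanwhile, express the supplier's control template in the new extract.

If that control fails, suspect the extract or reaction setup. If only AirID is missing, check that the promoter and leader suit the system, and repurify the template to remove RNase and salt. If it is in the total but not the supernatant, express at a lower temperature.

If AirID is soluble, the labelling conditions are next. ATP can run down during translation, so add 1 mM fresh ATP with magnesium and 50 µM biotin afterwards, then sample at 3 hours and overnight at 26 to 37 °C. Include an unbiotinylated AviTag protein of a different size, or your bait's known partner, and judge activity by its labelling against a no-enzyme control.

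If only streptavidin shows new bands, drop the antibody. If the extract bands hide your protein, pull it down by its tag before blotting.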